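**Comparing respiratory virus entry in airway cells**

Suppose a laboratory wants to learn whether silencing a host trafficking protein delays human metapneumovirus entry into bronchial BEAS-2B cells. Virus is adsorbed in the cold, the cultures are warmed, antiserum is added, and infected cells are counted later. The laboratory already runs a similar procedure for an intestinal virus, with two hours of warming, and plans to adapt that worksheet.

The warming interval must be established afresh, because the rate of escape from antibody depends jointly on virus, cells and reagent. Metapneumovirus can be more than half resistant within about ten minutes. By two hours, delayed cultures may have caught up with controls. Astrovirus, in contrast, can need two hours to reach half-escape from serum, well after its genome release half-time. Neither another virus nor another entry step is a dependable guide.

Hold the antiserum dilution, exposure and temperature constant, and sample control cells both early and late, for example at 0, 5, 10, 20, 30, 60 and 120 minutes. Verify that antiserum at zero prevents nearly all infection. Divide each count by the count without antiserum, and interpolate the time giving 0.5. If the five-minute value is already higher, repeat with shorter intervals. If counts are still increasing at the end, add longer ones.

Compare silenced and control cultures at that time, each relative to its own antiserum-free wells. A reduced fraction suggests delayed entry and should be confirmed without antibody.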